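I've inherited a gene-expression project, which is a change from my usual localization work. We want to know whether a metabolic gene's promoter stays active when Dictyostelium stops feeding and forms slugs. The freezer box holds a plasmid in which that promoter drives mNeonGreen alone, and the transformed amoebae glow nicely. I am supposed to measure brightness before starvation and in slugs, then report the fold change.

A quick fold change could announce that the promoter shuts off when it is really the reporter that disappears. On its own, mNeonGreen has an unprotected C-terminus, and most of its fluorescence can vanish by the slug stage even under a promoter that remains active.

I'll put Achilles behind our promoter instead. Placing mNeonGreen first with a partner after it is an option for fusions, but here there is no partner. I can keep the 488 nm line and GFP filter.

Not every lab sees this loss, and the mechanism is uncertain, so the old plasmid stays in as my check. With matched backbones and exposures, I'll measure feeding cells and the tips and tails of ten or so slugs per reporter. I'll subtract background and divide each slug median by its feeding-cell median. If mNeonGreen's ratio is much smaller than the Achilles ratio, the fluorophore is implicated. If both fall, repression becomes plausible. Either way, I'll check the transcript, because protein made during growth can linger after a promoter turns off.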